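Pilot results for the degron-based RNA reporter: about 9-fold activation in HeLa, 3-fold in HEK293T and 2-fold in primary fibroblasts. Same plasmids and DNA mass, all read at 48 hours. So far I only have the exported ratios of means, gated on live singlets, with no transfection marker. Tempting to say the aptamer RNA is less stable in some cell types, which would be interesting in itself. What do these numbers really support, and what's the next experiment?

These numbers suggest the reporter responds in all three cell types, with different apparent ranges, but they don't yet say anything about RNA stability. My first bet is delivery and expression level. Untransfected cells and autofluorescence pull a ratio of means toward one, which could easily explain the fibroblasts. HEK293T cells may express enough reporter to overwhelm degradation and raise the baseline, especially if the plasmids carry an SV40 origin. Check your promoter, since even the moderate EFS can be too strong for a tDeg reporter in these cells.

Get the raw flow files first and compare the distributions with and without aptamer. A small bright subpopulation points to poor delivery, while a bright off state points to leak.

Then repeat with a spectrally separate, constitutive marker on the reporter plasmid, or a cotransfected one if you'd rather avoid cloning. Include untransfected cells, single-colour controls, a nonbinding control RNA and a degron-free reporter. Try your current reporter dose and a fifth of it, keeping total DNA constant, at 24 and 48 hours in three independent transfections. Compare background-subtracted medians within matched marker bins, reporting on and off states separately. If the fibroblasts barely transfect, use nucleofection or lentivirus.

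If the HEK293T off state stays bright, try UbC alongside the weaker miniCMV, which leaks little but gives less signal. The best promoter may differ by cell type and readout time, so check each for a nearly dark control and usable signal.

If the gap survives at matched, low expression, a high off state suggests weaker degron activity, whereas a low on state justifies measuring aptamer levels by RT-qPCR. Low abundance could still reflect transcription, so a stability claim needs a decay measurement, such as an actinomycin D chase.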